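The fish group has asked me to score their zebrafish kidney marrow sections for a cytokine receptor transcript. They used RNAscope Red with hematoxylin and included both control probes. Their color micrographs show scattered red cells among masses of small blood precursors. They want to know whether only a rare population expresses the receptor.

I cannot judge rarity from these pictures. Tightly packed, dark nuclei can obscure modest signal, leaving only the strongest cells apparent. Because the red stain is fluorescent, I will reimage their slides with a TRITC/Cy3 filter and count those dots inside brightfield outlines. A cell is "not detected" only if it falls below the cutoff from an identically imaged negative control and the positive probe worked. Masking is plausible rather than established in fish, so I will score the same cells both ways to see how many were overlooked.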